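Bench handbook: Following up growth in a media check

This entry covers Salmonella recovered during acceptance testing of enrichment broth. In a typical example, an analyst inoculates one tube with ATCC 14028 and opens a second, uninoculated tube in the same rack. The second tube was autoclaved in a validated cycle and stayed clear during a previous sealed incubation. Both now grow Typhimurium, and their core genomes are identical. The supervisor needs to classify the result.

Descendants of ATCC 14028 circulate outside laboratories, so a core-genome match cannot establish contamination when a patient, food or environmental sample could have brought the organism in. This tube held only sterile broth and was opened beside the control. There was no outside sample, so the usual reading of cross-contamination or a tube mix-up is right.

1. Record a laboratory handling failure, because the tube's history supplies both a source and an opportunity, and the sequence agrees.

2. Invalidate the acceptance test, because it requires a blank without growth.

3. Review labels, pipetting and the order of opening tubes, so that the faulty step can be corrected.

4. Disinfect the workspace and equipment and replace opened consumables, since they could carry the organism into later work.

5. Review other cultures handled in that session, because the same transfer could have affected them.

6. Repeat the test with fresh tubes, handling the positive control last to reduce carryover.

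No exposure interviews or food tracing are needed, since there is no patient or product behind this tube.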